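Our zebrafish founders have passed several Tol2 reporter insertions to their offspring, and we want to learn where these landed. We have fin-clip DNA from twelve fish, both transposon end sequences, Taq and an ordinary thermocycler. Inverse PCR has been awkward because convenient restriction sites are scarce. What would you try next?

Copy outward from Tol2 for 20 stringent cycles, then allow only one to three cycles in which a highly degenerate walker can anneal. This removes your dependence on restriction digestion.

Give both primers the same 19-base 5' tail. Follow it with about 30 Tol2 bases in one, and with ten degenerate positions plus a six-base palindrome in the other. Try at least four palindromes separately. Use 30–40 ng DNA, 0.2 µM Tol2 primer and 0.5 µM walker, annealing at 72°C during enrichment and 58°C afterward. Reamplify a 20-fold dilution with 0.4 µM tail primer for 27 two-step cycles at 71°C.

Resist adding cool cycles to improve yield, and never exceed five. Specificity probably arises because unwanted fragments require two rare walker events and flanks require one. Each extra opportunity lets background build.

If neither primer gives bands by itself, treat the pair's bands as junctions despite the repetitive genome. Since both ends match, clone before sequencing. Support comes from maize, so verify in your fish that reads continue through the Tol2 end into genomic DNA.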